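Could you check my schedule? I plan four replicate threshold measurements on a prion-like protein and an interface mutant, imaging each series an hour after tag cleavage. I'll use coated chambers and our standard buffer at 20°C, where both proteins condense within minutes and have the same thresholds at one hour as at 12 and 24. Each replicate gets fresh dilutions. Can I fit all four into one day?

A weakened variant scored at a single early time always makes me pause, because something that merely happens late can be recorded as not happening. Enzymologists meet this when they call an inhibitor reversible after an hour, although it would bind permanently overnight. In your field, weak constructs can remain clear for 10–12 hours after cleavage, probably because they nucleate slowly. Their early thresholds come out too high, and comparisons need sealed samples and at least 12 hours.

For that to affect you, however, wells that are clear at one hour would have to develop droplets later. You already know that both thresholds, including the mutant's, hold steady for a day under these very conditions.

Go ahead with all four in one day. Image each at one hour, bracket each threshold between the highest clear concentration and the lowest with droplets, and report the time, buffer and temperature as usual.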